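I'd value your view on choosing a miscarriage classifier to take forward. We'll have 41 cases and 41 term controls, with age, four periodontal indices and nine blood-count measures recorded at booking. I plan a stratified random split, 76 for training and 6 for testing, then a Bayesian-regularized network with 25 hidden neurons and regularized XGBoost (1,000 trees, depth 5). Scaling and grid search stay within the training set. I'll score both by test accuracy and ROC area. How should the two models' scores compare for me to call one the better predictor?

Let's follow the 82 women through to the score. Each brings 14 predictors, and 76 go into training. Keeping scaling and tuning there protects us from leakage. Both models are very flexible for that sample, with about 400 weights in the network alone, so even with regularization their predictions may depend noticeably on who was included.

That leaves six women, three cases and three controls, to supply the entire comparison. When we turn their predictions into accuracy, each woman is worth 16.7 percentage points. When we calculate ROC area, we have nine case-control pairs, so it moves in steps of about 0.11, apart from ties. A realistic difference between these models, perhaps a few hundredths, is smaller than one step.

Could the draw itself decide the winner? Easily. A model with true accuracy of 70% scores six out of six about 12% of the time, and three or fewer about 26% of the time. Even a perfect score has a 95% interval extending down to about 54%. Testing both models on the same women cancels some shared difficulty, but then only their disagreements carry information. An exact two-sided paired test reaches significance only if one gets all six right and the other all six wrong, giving p of about 0.03.

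So no realistic gap on this split would let us call one better, including 100% against 83%. We should use repeated, stratified, nested cross-validation on all 82 women, with identical folds for both models, tuning inside each training fold, and penalized logistic regression as a benchmark. We then compare paired ROC areas and Brier scores, remembering that repeats add no new women. Quite likely the models will be indistinguishable, in which case we take the simplest forward for validation in an independent cohort with a realistic miscarriage rate.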